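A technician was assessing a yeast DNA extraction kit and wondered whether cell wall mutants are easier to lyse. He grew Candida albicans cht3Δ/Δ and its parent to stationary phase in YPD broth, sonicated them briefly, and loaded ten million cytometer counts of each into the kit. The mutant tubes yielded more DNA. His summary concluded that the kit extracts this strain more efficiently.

The extra DNA may simply come from extra cells. Broth-grown cht3Δ/Δ yeast remain linked at the septum even in stationary phase, and brief sonication is no guarantee of separation. Ten million events represent ten million times m cells, where m is the average number of cell bodies per particle.

To equalize the input, he needs to prevent the links from persisting during growth. I recommend growing both strains at 30°C on Winge plates containing 0.3% yeast extract, 0.2% glucose and 2% agar (w/v), first for 24 hours and then, after restreaking, for 14 hours. He should collect that growth directly, wash it, and count it in PBS. Expanding it in broth would risk undoing the benefit.

Because separation on this medium has been described only qualitatively, he should determine m microscopically from a few hundred particles per strain, using his YPD mutant as a clumped reference. Once the plate-grown strains agree, he can repeat the extraction. Any conclusion will apply to that growth condition, and other wall mutants will need their own separation check.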